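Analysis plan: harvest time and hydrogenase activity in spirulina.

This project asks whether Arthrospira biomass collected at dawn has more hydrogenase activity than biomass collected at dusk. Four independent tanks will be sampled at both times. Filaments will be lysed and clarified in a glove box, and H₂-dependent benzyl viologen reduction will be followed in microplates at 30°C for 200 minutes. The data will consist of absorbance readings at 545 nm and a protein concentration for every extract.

All extracts entering the primary analysis will be desalted anoxically and then supplemented with 2.5 mM fresh reduced glutathione. A glove box alone may not preserve activity. Untreated supernatant can show about half the attainable peak rate and stall early, which could obscure a harvest effect.

We will load 0.5 mL onto a 5 mL desalting column equilibrated with 25 mL of anoxic 50 mM phosphate, pH 6.8, containing 10% glycerol. Protein will be eluted in about 2.5 mL, quantified, and adjusted to 0.5 mg/mL as glutathione is added.

Evidence for this treatment is limited to one species. We will therefore first split one Arthrospira extract into untreated, desalted, and desalted-plus-glutathione portions, and revise the preparation if no benefit appears. Thiol-only and hydrogenase-free controls must show no dye reduction.

The primary outcome will be the steepest 30-minute rate, compared within tanks. Rates at 0–30 and 120–150 minutes will describe lag and persistence. Net activity in µmol H₂/min/mg will equal blank-corrected slope per minute × mL assayed ÷ (2 × absorbance per mM × mg protein).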